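A mouse geneticist naturally assumes that DNA inserted to mark a gene for later deletion is harmless meanwhile. In one Atf4 line, the insertion already disrupts the gene. Controls lack the protein, and deletion seems to do nothing.

Likewise, the inactivated tetanus toxin used as a control in flies can slightly reshape a neuron's branches, possibly through residual activity, concealing some of what active toxin does. In both cases, the control has already moved.

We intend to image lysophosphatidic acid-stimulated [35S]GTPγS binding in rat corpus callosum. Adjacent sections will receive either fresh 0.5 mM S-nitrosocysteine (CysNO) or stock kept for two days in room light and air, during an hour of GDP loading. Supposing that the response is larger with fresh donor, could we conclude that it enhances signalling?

Two treated groups reveal only the gap between them. If both fall, whichever falls less appears to have risen.

The old stock stands where the marked mouse and inactivated toxin stood, though here the control can outdo the treatment. Such stock almost eliminates receptor-stimulated binding, probably through unidentified decomposition products. Fresh CysNO enhances muscarinic responses but reduces this one, so the proposed conclusion would be backwards.

Aged donor must be tested as a treatment in its own right. Add untreated and pH-matched vehicle sections, and express each agonist-minus-basal response as a percentage of the untreated response. Before attributing a change to S-nitrosothiol chemistry, require that 1 mM dithiothreitol during labelling reverses it and that other fresh donors, such as S-nitrosoglutathione, reproduce it.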